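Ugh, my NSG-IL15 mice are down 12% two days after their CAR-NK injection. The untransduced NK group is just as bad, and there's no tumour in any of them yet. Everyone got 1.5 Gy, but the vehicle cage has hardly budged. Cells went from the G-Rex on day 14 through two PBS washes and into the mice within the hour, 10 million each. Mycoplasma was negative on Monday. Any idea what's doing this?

Most likely it's inflammatory toxicity from 10 million NK cells going straight from culture, still activated, into irradiated hosts. Your controls argue against the CAR or radiation alone, and it's too early for GVHD. Endotoxin or bacteria from a shared reagent comes second, and a mycoplasma test misses both.

Today, call your vet, provide warmth, wet mash and fluids, and weigh twice daily against your endpoint. Take plasma if they can tolerate it, since high human IFN-gamma and GM-CSF would implicate the cells. Test leftover medium and wash PBS for endotoxin and sterility, replacing anything positive.

Next time, wash on day 12 and reseed without any cytokines, including IL-15, so the cells quieten before injection. This doesn't work in every lab, so pilot strained cells in three mice, checking viability, CAR killing, weight and engraftment. If they still drop, rest for up to four days if viability holds, skip irradiation and give 2 to 5 million, or split the dose a week apart.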